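Floating spheres of glioma cells settle and flatten in serum, whether or not they carry a gene that keeps them stem-like. Only weeks later do rare cells with the gene build new spheres, so a fortnight's assay understates its importance. Ending a test before its slowest responders appear conceals what they can do.

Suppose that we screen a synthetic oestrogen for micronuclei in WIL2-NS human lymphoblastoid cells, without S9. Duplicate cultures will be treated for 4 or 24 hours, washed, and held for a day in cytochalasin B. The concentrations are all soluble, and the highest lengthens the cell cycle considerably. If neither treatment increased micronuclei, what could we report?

The test retards the very process that produces its signal, while keeping a fixed finishing time. A postponed effect may then be written off altogether. Cells without micronuclei could be like the flattened glioma cultures, still short of the point at which a difference shows, and the compound could be wrongly cleared.

In the similar TK6 line, oestradiol can be negative after a day's exposure, despite cytotoxicity and recovery, but positive after 48 hours. Arrested cells probably need longer to divide with the compound present. For another oestrogen in another line, this is a suspicion to be tested.

We should report no increase under the schedules used, and withhold a broader verdict, since recovery cannot be assumed to stand in for treatment. Repeat both arms alongside a 48-hour exposure, followed by washout and about 23 hours in cytochalasin B. Give that arm its own controls and range-finding, aiming for about 50% relative population doubling at the top. If the original exposure was too brief, a concentration-related increase should appear here.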